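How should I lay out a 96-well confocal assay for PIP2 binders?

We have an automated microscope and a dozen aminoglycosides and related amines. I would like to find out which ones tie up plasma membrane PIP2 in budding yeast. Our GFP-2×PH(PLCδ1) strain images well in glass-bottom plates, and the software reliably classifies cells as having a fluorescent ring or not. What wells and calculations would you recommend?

The usual layout compares compound with vehicle in a normal reporter strain, and it can miss active binders. Neomycin can leave rings intact for hours while disturbing PIP2 signaling, probably because the probe outcompetes it. Build your plate around cells with partly depleted PIP2.

1. Make reporter strains with galactose-inducible myristoylated p110α, which turns PIP2 into PIP3, and kinase-dead p110α. Avoid the CAAX form, which leaves little signal to lose, and kanMX markers, which confer neomycin resistance.

2. Grow them in raffinose and induce with 2% galactose for five hours. Active enzyme alone must give intermediate labeling. This is the crucial calibration, so adjust induction until it does, and use a pilot in that strain to choose sample sizes.

3. Give each compound four conditions, covering both strains with and without treatment during induction. Include 5 mg/mL neomycin as a reference.

4. Classify over 100 cells per condition in at least three independent experiments. Using ring percentages, calculate (active untreated − active treated) − (dead untreated − dead treated). Sequestration predicts a positive score.

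5. Record membrane spots separately, because they can reflect reorganization that is not specific to PIP2.

6. Spot serial dilutions on glucose and galactose agar containing a tolerated dose. Compare the otherwise harmless soluble p110α with kinase-dead, and PLC1 overexpression with empty vector. Both should sensitize cells to a hit, but not to calcofluor white or Congo red. Compare within each medium, since galactose increases neomycin toxicity.

7. For indirect support, see whether hits reduce the Ypk1 T662 phosphorylation induced by two hours of 2 µM myriocin.

8. Measure total PIP2 to tell sequestration from depletion.

This scheme is based on a single compound, and probe competition is an inference. Stronger or more permeant binders might clear rings unaided, so also follow up compounds that do so in both strains.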